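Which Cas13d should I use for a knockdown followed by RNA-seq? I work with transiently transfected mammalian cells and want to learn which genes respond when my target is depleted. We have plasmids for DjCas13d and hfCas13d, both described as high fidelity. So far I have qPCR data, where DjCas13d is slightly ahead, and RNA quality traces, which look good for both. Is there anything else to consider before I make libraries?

Best answer: Cas13d that has bound its target also cuts bystander RNAs, so the more abundant the target, the more cutting you risk. With an abundant target, DjCas13d can push hundreds of genes up or down while rRNA looks intact. Non-targeting guides leave the enzyme inactive, so they cannot correct for this.

Look up your target's expression in your cells first. If it is in the top 5% of transcripts, use hfCas13d, which usually depletes about as well and disturbs far fewer genes. Give up the few points of knockdown, and try other guides if you need more. For weak or moderate expression, either enzyme may do, although no safe cutoff is known.

Reports differ between labs, so test your own system. Co-express an untargeted fluorescent reporter and, at 24 to 48 hours, divide its signal with the targeting guide by its signal with a non-targeting guide, for each enzyme. A ratio repeatedly below one suggests bystander cutting, but a normal ratio does not prove specificity. Confirm important hits without Cas13.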